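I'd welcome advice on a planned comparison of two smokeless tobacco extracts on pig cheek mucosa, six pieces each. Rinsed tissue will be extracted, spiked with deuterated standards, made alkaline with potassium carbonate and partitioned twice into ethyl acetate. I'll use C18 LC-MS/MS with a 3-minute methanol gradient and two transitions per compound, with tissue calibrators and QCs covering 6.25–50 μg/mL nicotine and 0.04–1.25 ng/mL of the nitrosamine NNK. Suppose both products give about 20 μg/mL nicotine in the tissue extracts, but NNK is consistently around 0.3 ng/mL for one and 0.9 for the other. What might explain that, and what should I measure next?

Let's follow NNK from the product. It forms mainly during curing, fermentation and storage, so products with equal nicotine can easily differ threefold. It then enters the mucosa, where it can stay, pass through, rinse out or be reduced to NNAL. We measure only what stays unchanged, but with comparable tissue, those losses would have to depend strongly on the product to create this gap.

Next we extract and add deuterated standards, which correct for later partitioning losses and most ion suppression. Could nicotine become NNK during workup? A tiny conversion would suffice, but nitrosation needs nitrite and favours acid, and nicotine reacts slowly, so carbonate makes this unlikely.

At the detector, a pig component might coelute on our short gradient. It would have to match both transitions in the right ratio and add 0.6 ng/mL to only one group. Shared tissue background wouldn't do that, and it would be obvious in our 0.04 ng/mL calibrator.

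So we most likely have a real difference, with one product supplying more NNK. Next we should measure NNK, nicotine and pH in both dosing extracts. A roughly threefold NNK ratio there would explain the result. If they match, we should measure NNK and NNAL in tissue, rinses and any receptor fluid to separate uptake from metabolism.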